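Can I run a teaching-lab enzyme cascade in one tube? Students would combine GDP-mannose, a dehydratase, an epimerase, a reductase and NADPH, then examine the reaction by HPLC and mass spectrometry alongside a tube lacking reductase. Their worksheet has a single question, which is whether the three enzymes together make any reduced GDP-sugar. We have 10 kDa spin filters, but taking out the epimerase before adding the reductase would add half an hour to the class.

Yes, one tube is fine. Extra care is needed when you want to say which epimer a reductase accepts. Several epimer peaks can fall when only one is being consumed, even in a filtered mixture, so those assignments must rest on products.

Your worksheet asks only whether the cascade yields product. It makes no claim about substrate identity or product proportions, so active epimerase does no harm. Leave it in, have the students look for reduced sugar that is absent from the tube lacking reductase, and let them report whether the coupled pathway works.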